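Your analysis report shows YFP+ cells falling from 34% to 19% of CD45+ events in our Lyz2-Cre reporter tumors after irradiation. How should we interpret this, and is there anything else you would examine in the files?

The drop means YFP+ cells make up a smaller share of leukocytes, but it doesn't yet show myeloid loss. If their number stayed constant, a roughly 2.2-fold rise in YFP-negative leukocytes would give the same result. Lymphocyte influx is plausible a week or two after irradiation, whereas a drop within days would make me look harder at cell death, recovery and neutrophil influx. Lyz2-Cre can leave most tumor neutrophils unlabeled even when blood labels well, though this may not hold in your model.

I can't see the files here, but would check these in order:

1. Calculate YFP+ and YFP-negative cells per milligram, if you have counting beads and tumor weights. Stable YFP+ numbers support dilution.
2. Identify the YFP-negative cells. More T cells, NK cells or CD11b+Ly6G+ neutrophils suggest influx or expansion.
3. Gate neutrophils, monocytes and macrophages by surface markers, then compare YFP positivity within each in control and irradiated tumors. All three can label incompletely, so their recruitment can lower the overall percentage.
4. Review the time, singlet, viability and scatter gates, since irradiation adds debris and changes autofluorescence. Ideally, set the YFP gate on an irradiated reporter-negative tumor.
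5. Plot each mouse by processing day to expose outliers or batch effects, particularly differences in fixation.

If counts weren't collected, report a reduced proportion of YFP+ cells. Next time, weigh the tumors, add beads and sample around days 2 and 7 with matched controls. Save a piece for anti-GFP staining, which will show whether digestion is missing cells.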